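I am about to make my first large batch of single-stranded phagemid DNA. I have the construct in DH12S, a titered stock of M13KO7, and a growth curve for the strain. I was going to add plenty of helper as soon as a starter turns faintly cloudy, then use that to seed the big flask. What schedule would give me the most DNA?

Seed the big flask first and infect it near OD600 0.6. Here, the cells initially infected determine your yield, so expect several times more than from infection at 0.05–0.1. Use 3–5 pfu per cell, estimating cells as OD600 × 8 × 10⁸ × mL. More will not help. Allow 30 minutes stationary and 90 shaking, then shake overnight with 75 µg/mL kanamycin. Avoid expanding infected cells, which can cost the entire harvest. Labs disagree on how general this is, so pilot both schedules and compare DNA from digested particles on a gel.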